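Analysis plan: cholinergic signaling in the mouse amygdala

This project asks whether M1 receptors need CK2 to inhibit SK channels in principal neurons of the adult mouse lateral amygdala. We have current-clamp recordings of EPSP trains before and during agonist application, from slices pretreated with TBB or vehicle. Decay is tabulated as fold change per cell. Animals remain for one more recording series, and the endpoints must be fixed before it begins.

The primary endpoint will be apamin-sensitive tail current. Fold change in decay cannot settle the question, because TBB can lengthen EPSPs independently of SK and leave little scope for further slowing. Dividing by a pretreated baseline would make this resemble pathway blockade even if channel inhibition persisted.

New slices will receive at least one hour of vehicle, TBB (10 μM), the alternative CK2 inhibitor TMCB (10 μM) or the PKC inhibitor Go6976 (100 nM). Under perforated-patch voltage clamp, with TTX (1 μM) and XE-991 (10 μM), we will measure tails at −50 mV after 100 ms steps to +10 mV. Each neuron will pass through baseline, agonist and apamin (100 nM).

We will compute F = (I_agonist − I_apamin)/(I_baseline − I_apamin) and report differences from vehicle with confidence intervals. Movement toward 1 will support a kinase's involvement. A null result will not exclude partial or spine-specific regulation.

The evidence for this concern is hippocampal and varies between laboratories. We will therefore compare unnormalized baselines and apply TBB to untreated amygdala neurons for 30 minutes, with and without apamin.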